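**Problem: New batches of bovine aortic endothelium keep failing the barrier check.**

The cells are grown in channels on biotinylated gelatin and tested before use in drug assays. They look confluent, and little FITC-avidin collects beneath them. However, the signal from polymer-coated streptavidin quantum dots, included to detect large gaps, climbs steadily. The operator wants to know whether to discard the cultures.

Such readings can arise in a sound monolayer because the probes take different paths. Avidin is sieved by narrow junctions, whereas these dots appear to cross the much larger area of the cell bodies. Their apparent permeability can be about four times that of avidin. Size predicts the order only within one route.

Keep the cultures while you do the following.

1. Overlay the dot image on cell outlines and nuclei. Diffuse signal that spares nuclei suggests passage through cells, while lines and corner spots indicate junctions.
2. Base acceptance on protein permeability, P = (dI/dt)(V/A)/I₀. Here dI/dt is the slope of captured signal, I₀ is the luminal signal from the same segment, and V/A is channel volume divided by wall area.
3. Test for large junctional openings with phycoerythrin-NeutrAvidin.
4. Remove the cells from a spare channel and see whether the dots remain, since dots held in cytoplasm also spare nuclei.

The evidence covers only one cell type and dot formulation, so confirm the pattern in your bovine cells.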